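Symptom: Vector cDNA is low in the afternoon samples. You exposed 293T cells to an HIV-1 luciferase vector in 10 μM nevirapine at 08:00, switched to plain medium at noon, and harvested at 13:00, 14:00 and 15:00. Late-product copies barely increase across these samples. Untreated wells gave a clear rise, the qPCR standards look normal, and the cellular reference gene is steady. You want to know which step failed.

Possibly no step failed. Synthesis can remain suppressed for hours after this treatment, so expect a flat or shallow curve instead of a catch-up burst. The evidence is limited and the cause is unresolved. Repeat with untreated, pulsed and continuously drugged wells, changing the medium in all three. Measure early and late cDNA at noon, hourly afterward and the next day, scaling everything to one untreated reference. Treat noon as the restart only if pulsed wells promptly pull away from continuously drugged wells, with a slope near the untreated culture's initial rise.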